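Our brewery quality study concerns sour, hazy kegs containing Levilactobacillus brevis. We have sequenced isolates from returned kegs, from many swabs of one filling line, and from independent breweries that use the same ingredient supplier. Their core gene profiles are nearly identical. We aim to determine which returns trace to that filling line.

Nearly identical profiles can result when one spoilage lineage settles at several sites and then diversifies within each. Two filler isolates may then differ more than either does from another brewery's isolate. An allele cutoff could wrongly include that outsider, and so could UPGMA, because it assumes that all branches change equally fast.

Attribution will therefore follow ancestry. We will merge assembly-based and assembly-free allele calls, skip missing loci for each pair, and construct a neighbor-joining tree rooted on a slightly more distant relative. Returns within the clade of filler isolates and kegs known to be linked will be provisionally attributed to the line, with distances reported.

Even the closest matches must then be confirmed by whole-genome MLST and compared with filling records. We will document the variants behind each exclusion and review the reads for conflicting placements.

Support for this approach is narrow and comes from Listeria. The independent breweries' isolates will serve as our check, since they should fall outside the filler clade.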